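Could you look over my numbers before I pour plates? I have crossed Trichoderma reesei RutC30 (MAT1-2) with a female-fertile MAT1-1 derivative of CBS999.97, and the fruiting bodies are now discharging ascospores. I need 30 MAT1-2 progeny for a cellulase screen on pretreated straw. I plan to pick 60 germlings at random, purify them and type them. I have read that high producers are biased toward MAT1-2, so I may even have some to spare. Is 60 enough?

Plan on typing about 155 established isolates. RutC30 is heavily mutagenized and rearranged, and you should expect only about a quarter of this cross's viable progeny to be MAT1-2. Random picking cannot recover spores that never grow. The bias among high producers is only an enrichment over that low baseline. At p = 0.25, you need 30/p = 120 isolates on average, and the extra 35 give about 95% assurance. Evidence for this fraction is limited, so type your first 60 without selecting on secretion, and resize from their MAT1-2 frequency.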